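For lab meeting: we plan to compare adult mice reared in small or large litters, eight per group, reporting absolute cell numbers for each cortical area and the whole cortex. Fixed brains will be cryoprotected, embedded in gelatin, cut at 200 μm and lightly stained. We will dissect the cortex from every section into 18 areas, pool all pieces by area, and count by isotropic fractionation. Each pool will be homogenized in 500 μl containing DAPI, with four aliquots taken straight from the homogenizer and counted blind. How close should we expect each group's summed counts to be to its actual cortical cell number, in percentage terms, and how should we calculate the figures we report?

I need to separate precision from recovery. Taking roughly 15 million cortical cells, an average pool holds about 1,700 nuclei per microlitre. Four chamber counts of 0.1 μl give about 4% sampling error per pool and 1% for the sum, provided the suspension is mixed. That is small, and blinding handles observer bias.

Volume comes next. An average area adds perhaps 8 μl to the 500 μl, so using the nominal volume would undercount by about 2%, more with adhering gelatin. Sampling straight from the homogenizer avoids transfer losses. Sectioning cuts perhaps 4% of nuclei, given a 7–8 μm nucleus in a 200 μm slice, so that error is also limited.

What I cannot bound is recovery from hundreds of small, stained, gelatin-embedded pieces. Edges get trimmed, fragments go missing, and fixed gelatin may trap nuclei or hinder dissociation. Replicate aliquots would agree perfectly well despite all these losses.

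Would the loss at least cancel between groups? Large litters tend to produce smaller brains, whose pieces have more edge per unit volume, and early nutrition also affects myelination and potentially dissociation. The fraction recovered could therefore differ in a way that mimics a cell deficit. Eight mice per group would not average that away.

So I expect the sums to run low. A shortfall of 10–20% would not surprise me, but that is a guess, and this design cannot justify a percentage accuracy for either group.

I would section one hemisphere and fractionate the other cortex unsectioned, using the same boundaries and balancing sides within groups. Each count should be concentration times measured final suspension volume. For each mouse, I would report twice the unsectioned count as the whole-cortex estimate, then multiply it by each area's share of the sectioned sum. Those regional estimates assume symmetry and similar recovery across areas. The sectioned-to-unsectioned ratio, reported by group, will show how much the raw sums would have misled us.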